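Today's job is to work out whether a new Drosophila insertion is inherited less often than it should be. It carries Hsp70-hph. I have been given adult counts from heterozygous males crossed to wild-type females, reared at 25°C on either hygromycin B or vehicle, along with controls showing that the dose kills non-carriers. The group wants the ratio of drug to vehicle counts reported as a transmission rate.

I should recalibrate with heat shock before reporting any transmission rate. Uninduced Hsp70-hph may leave carriers unprotected, even where other markers work, so drug deaths could masquerade as poor inheritance. I will test the cross and non-carriers across doses, with and without 30 minutes at 37°C on days 1, 3, 5 and 7, dividing by vehicle counts under matching heat treatment. Recovery towards 50% with heat, while non-carriers still die, would implicate weak expression. Because the effect depends on insertion site and the evidence is narrow, I will also genotype vehicle-reared offspring by PCR.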